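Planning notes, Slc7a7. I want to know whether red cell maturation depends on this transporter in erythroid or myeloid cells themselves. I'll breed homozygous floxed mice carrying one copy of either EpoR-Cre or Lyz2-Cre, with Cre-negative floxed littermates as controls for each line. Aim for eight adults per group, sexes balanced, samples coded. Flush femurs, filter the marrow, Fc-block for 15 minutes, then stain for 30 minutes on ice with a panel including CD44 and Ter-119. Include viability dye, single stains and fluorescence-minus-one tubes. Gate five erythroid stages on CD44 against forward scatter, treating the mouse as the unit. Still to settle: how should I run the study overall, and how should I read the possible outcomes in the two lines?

A normal result would be uninformative if much of the transporter survived deletion. EpoR-Cre acts efficiently from early erythroid progenitors, and subsequent divisions dilute existing protein, so substantial carry-over is unlikely. Lyz2-Cre works well in granulocytes and many macrophages, though less completely in monocytes and some resident populations. Escape could hide a subtle effect, but is less likely to erase a strong requirement. Measuring deletion in sorted erythroblasts and marrow macrophages sets that limit.

The Cre alleles also do something besides deleting, since the usual knock-ins disrupt one copy of their host gene. One remaining copy generally supports steady-state erythropoiesis, so Cre-only animals matter mainly if a small phenotype appears. Any GFP carried by EpoR-Cre needs allowing for in the panel.

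Among the handling steps, flushing and filtering break up erythroblastic islands and lose some macrophages, but release the erythroblasts being measured. Fc block masks neither marker, the viability dye excludes damaged cells, and ice limits further maturation. Ter-119 can aggregate red cells, which titration and singlet gating address. Ammonium chloride lysis would deplete late stages and alter scatter, but none is planned and none should be added. Nothing here should create or conceal a genotype difference.

The study can proceed as designed, with each line processed alongside its own littermates. Live, single erythroid cells, including Ter-119-low proerythroblasts, should be reported as stage proportions and numbers per femur, supported by blood counts and spleen weights. Accumulation at one stage with depletion afterwards in EpoR-Cre mice alone would indicate an erythroid requirement. A defect in Lyz2-Cre mice alone would indicate myeloid support. Defects in both would suggest two contributions, although EpoR-Cre can also reach some island macrophages. Normal profiles in both, with deletion confirmed, would mean that neither targeted population individually needs Slc7a7 for steady-state maturation, pointing any whole-body phenotype towards a systemic cause.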